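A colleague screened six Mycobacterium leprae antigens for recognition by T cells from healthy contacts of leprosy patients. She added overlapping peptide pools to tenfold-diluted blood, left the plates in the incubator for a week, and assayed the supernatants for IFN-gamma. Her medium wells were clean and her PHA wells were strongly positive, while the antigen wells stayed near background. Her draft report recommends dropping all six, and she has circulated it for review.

These were short peptides left in whole blood for a week. Pools that work overnight or with isolated mononuclear cells can fall silent under those conditions, probably because proteases break them down. PHA cannot detect that failure. She should keep all six and rescreen them as low-endotoxin recombinant proteins at 5 µg/mL, or use her pools in overnight ELISpot. Because the evidence is limited and inconsistent across labs, she should first try a known antigen in both formats at both durations. Peptides responding only overnight would undermine her negative conclusion.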